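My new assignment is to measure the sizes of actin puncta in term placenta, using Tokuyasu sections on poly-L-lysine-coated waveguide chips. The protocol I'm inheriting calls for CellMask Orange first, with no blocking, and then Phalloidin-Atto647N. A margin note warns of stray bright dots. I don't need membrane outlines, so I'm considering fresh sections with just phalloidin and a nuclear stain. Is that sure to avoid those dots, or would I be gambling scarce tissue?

The detail that catches my eye is CellMask going onto an unblocked, coated chip ahead of phalloidin. That is exactly the preparation in which dense bright surface spots are known to turn up in the actin channel. If I follow the inherited protocol, I could end up measuring deposits along with real puncta and reporting a size distribution that mixes them.

So yes, dropping the membrane dye avoids those spots. Phalloidin without it doesn't give them, and phalloidin combines cleanly with a nuclear label. The evidence is qualitative, and the reason is still open. The dyes might interact, adsorbed CellMask might hold phalloidin, or CellMask aggregates might bleed through. I don't have to choose among these to use the fix.

I can't say the same for the ways of keeping both stains. Atto565 gives the spots just as Atto647N does, and they occur with Deep Red as well as Orange. Blocking or staining in reverse order has not been shown to work. Bleaching helps with the membrane dye's own background, but I can't count on it for the spots. Removing dots by hand over the tissue could cost me real puncta.

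My bench sequence will be this.

1. I'll clear the sucrose-methylcellulose with PBS at 37 °C, in three washes of 10 minutes. That is workable for placenta, though I may need to tune the temperature.
2. I'll stain for 15 minutes with Phalloidin-Atto565 at 1:100 in PBS.
3. I'll give two PBS washes of 5 minutes each.
4. I'll add Sytox Green at 1:500 for 10 minutes and wash twice more in the same way.
5. I'll look over the bare chip as well as the tissue before recording.

Should anyone want an overview of villous anatomy, I can co-stain another section, with single-stain controls. For the size measurements, I'm going ahead without CellMask.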